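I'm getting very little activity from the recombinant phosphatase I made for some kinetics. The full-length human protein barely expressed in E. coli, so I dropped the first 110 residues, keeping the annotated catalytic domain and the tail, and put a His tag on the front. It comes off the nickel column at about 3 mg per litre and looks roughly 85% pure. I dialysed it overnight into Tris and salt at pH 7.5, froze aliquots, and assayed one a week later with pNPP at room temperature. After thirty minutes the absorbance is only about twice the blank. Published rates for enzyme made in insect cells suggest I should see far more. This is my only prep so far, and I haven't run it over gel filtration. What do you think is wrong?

My best bet is that much of the protein is misfolded or aggregated, possibly because the truncation removed something the catalytic domain needs. Annotated boundaries often miss flanking helices. First, though, rule out the buffer, which is quicker to fix and apparently contains neither reductant nor metal.

- If this is a cysteine-based phosphatase, oxidation becomes my first suspect. Incubate an aliquot with 10 mM fresh DTT for 30 minutes, then assay in Bis-Tris at pH 6 to 6.5 with 1 mM EDTA.
- If it is metal-dependent, try 1 mM MnCl2 or 10 mM MgCl2, without EDTA.
- Match the published substrate, pH and temperature, since some phosphatases barely touch pNPP. Stop with NaOH before reading at 405 nm, spinning out any precipitate.

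Next, run gel filtration and assay the fractions. Protein in the void indicates aggregation, while activity that doesn't follow your band suggests an E. coli contaminant.

For the next prep, induce overnight at 18 °C, include 10% glycerol and 0.5 mM TCEP, and assay before and after freezing. If it remains aggregated or inactive, use the AlphaFold model to choose two or three earlier start sites, and try those alongside full-length protein as cleavable MBP fusions. Insect cells are the fallback, particularly if the enzyme needs a partner or modification.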